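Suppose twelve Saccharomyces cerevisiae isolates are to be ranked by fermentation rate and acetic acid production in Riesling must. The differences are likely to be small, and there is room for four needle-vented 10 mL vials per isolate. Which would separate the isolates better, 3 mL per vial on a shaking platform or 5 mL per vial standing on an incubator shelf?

Each reading is the isolate's mean under the chosen conditions plus a deviation peculiar to that vial. If those deviations are independent, with standard deviation s, the difference between two means of n vials has standard error s√(2/n). Doubling s therefore demands four times as many vials.

With n fixed, we must reduce s. Mixing might seem the way, yet scatter is lowest in static 5 mL, higher in shaken 5 mL and highest in shaken 3 mL.

Conditions also move the mean, which replication cannot repair. Shaking 5 mL usually lowers acetic acid, whereas shaking 3 mL sends it and acetaldehyde far above wine levels while mean CO2 curves look normal.

Since labs' results differ, measure s locally, using one isolate and six vials in each of those three conditions. Compare concentrations with wine, roughly 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde. The coefficient of variation, s/mean, rises whenever the mean alone falls, so examine both it and s. If both favour standing vials, choose static 5 mL and allow for slower fermentation.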